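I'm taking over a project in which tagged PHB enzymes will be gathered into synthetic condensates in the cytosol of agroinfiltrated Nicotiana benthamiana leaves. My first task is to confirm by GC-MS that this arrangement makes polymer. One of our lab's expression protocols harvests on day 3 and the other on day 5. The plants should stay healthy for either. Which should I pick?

I can't trust a negative from either date. An active cytosolic PHB pathway can show no polymer throughout days 3–5, though the evidence for that is slight. Infiltrating the same leaves again on day 5 with the identical mixture, then harvesting on day 13, gives quantifiable PHB, including with condensates. I don't know which of those two changes matters, so I'll make both, for my pathway-free controls too. I'll sample a little tissue on day 5, and unless it already has measurable polymer or the leaves start dying, I'll decide on day 13.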